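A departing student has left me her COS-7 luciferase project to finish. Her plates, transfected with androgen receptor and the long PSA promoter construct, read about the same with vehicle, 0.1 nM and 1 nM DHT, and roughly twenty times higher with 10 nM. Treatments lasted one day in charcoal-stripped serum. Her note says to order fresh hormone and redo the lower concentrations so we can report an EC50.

Before blaming the hormone, I should ask whether this promoter ought to respond down there. Tight DHT binding doesn't guarantee it. PSA in COS-7 can stay almost off through 1 nM and climb sharply afterward, so a new bottle may reproduce her plates exactly.

The useful test is to feed one dilution series to both PSA and a reporter carrying two response elements ahead of a TATA box. If that reporter responds at 1 nM and PSA responds at 10 nM, her flat wells probably reflect the promoter. If both stay flat at 1 nM, I'll revisit the dilutions. Reports from different groups don't all agree, which is why I want this check here.

Her spacing can't give an EC50, and 10 nM may not be the top. I'll add 2, 3 and 5 nM for the climb, plus 30 and 100 nM for the plateau. Then I'll fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n) against concentration c, letting n vary. Fixing n at one cannot accommodate a greater than tenfold rise in baseline-subtracted signal over one decade.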